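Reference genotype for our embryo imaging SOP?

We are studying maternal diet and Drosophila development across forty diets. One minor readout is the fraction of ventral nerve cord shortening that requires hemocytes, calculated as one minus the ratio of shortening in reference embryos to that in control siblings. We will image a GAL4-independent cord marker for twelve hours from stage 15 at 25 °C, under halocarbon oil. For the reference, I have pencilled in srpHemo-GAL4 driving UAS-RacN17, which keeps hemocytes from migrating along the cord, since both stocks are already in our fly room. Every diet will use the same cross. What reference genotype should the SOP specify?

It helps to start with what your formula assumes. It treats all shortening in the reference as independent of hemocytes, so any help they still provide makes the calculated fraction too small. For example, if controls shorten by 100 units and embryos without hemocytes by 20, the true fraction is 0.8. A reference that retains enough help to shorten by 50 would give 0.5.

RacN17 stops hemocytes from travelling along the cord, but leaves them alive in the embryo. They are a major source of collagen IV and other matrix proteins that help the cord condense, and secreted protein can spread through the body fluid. Would that material necessarily help? With the cells stranded in the head, matrix could pile up at one end of a tissue that normally gets coated along its length. If this obstructs shortening, the error reverses. A reference that shortened by only 5 units would give 0.95, counting damage as dependence.

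Either error disqualifies the cross, but logic cannot say which prevails. That has emerged only from experiments on such embryos, and from fairly few. Those with trapped hemocytes tend to shorten less than those with none, and can develop gut herniation and deformed cords, apparently in part from misplaced collagen. Filming a few of each side by side would reveal the difference.

A reference that never makes hemocytes avoids both problems. The regulatory allele srp[AS] achieves this while largely sparing other serpent functions.

Specify srp[AS] homozygotes carrying your cord marker, identified using a fluorescent balancer and compared with heterozygous siblings. Confirm once by staining that hemocytes are absent everywhere, including the head. RacN17 is convenient, but risks overstating the fraction that requires hemocytes.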